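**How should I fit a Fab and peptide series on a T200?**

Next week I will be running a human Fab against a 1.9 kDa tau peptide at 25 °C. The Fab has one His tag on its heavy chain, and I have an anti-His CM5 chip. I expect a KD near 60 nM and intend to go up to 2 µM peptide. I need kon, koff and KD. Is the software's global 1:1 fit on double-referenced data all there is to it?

**Best answer:** Look at your 1 and 2 µM curves before fitting anything. In this setup, some Fab-antigen pairs give a response that climbs and then turns downward while the injection is still running. It happens at high antigen concentrations, is strongest with small peptides like yours, and survives double referencing. A global 1:1 fit will still return numbers, but the model cannot describe a falling association signal.

My default is to drop that portion and treat the phases separately:

1. Run a two-fold dilution series in duplicate. Subtract both the reference channel and a buffer blank.
2. Cut each association curve before any downturn. This is the crucial step. Low concentrations are spared and can stay whole.
3. Fit each retained rise to y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau response.
4. Plot kobs against peptide concentration. The slope is kon.
5. Fit dissociation by itself as an exponential decay to get koff. Ordinarily you constrain it to zero, but allow a free offset if the artifact has shifted the final baseline.
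6. Calculate KD = koff/kon. If the kinetics are too fast to fit, use the plateaus before the downturn in Beq = Bmax × C/(KD + C), where C is concentration.

You sacrifice some data and get reproducible values, although some bias may remain.

If the series is troublesome, compare the unsubtracted active and reference traces at 2 µM with a Fab-loaded buffer blank. Peptide building up on the reference calls for a better reference or buffer, since trimming would only hide the over-subtraction. An active trace falling faster than the blank during injection makes Fab loss likely, in which case confirm important values with a more stable attachment.

For next week, keep your planned range, set the association windows to stop before any fall, and report the constants from the separate fits.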